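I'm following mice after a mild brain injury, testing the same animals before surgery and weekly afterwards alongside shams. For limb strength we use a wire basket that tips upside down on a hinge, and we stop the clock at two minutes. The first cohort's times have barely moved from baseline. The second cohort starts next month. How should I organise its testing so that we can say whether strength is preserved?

Your basket gives a mouse many holds and no reason to move. After injury, it could switch from climbing to resting with its hind paws hooked and its tail wound through the wire, and still match its baseline. Repeated measurements would not expose that change, so I would organise things this way.

1. Film your current cohort in the basket with feet and tail in view. Score seconds spent moving, hooking and wrapping as well as latency.

2. Compare injured mice with shams. If their holds differ, or most reach two minutes, add a harder task. If you cannot look before next month, schedule both tasks from baseline onward.

3. Clamp a metal rod, 3 mm across and about 90 cm long, between two uprights roughly 60 cm above foam. Mice must be unable to walk on top.

4. Let each mouse take hold, then let go and time it for up to 60 seconds. Give three trials per session.

5. Note whether it brings its hind paws up, moves along and reaches an upright. Expect healthy mice to shuffle along upside down and impaired ones to hang by their forelimbs. Mark reaching an upright as success, or your fastest escapers will look weakest.

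6. Compare groups for each trial within a session, because shams may improve while injured mice do not. Use Welch's test, or a survival analysis with successes censored at the limit if they are common.

7. Confirm that most shams succeed after practice and that the videos explain the timing differences. Foot slips on a beam are a useful second check, whereas good rotarod scores would not rule out impairment.

Those checks matter because the approach rests on one mutant line, with compensation observed only qualitatively. Rod failure may also reflect coordination or trunk control. For your first cohort, report that basket times were essentially unchanged, that altered holds or the time limit could mask weakness, and that strength is still an open question.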